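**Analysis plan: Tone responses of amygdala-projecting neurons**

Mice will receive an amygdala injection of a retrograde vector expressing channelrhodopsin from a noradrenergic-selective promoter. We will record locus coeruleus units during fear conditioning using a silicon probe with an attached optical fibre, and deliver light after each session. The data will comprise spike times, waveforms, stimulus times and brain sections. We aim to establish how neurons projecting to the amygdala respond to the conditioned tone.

**Rationale.** Rate increases during long pulses will determine identity, including for units that never follow brief flashes. In these slowly charging cells, latency and jitter largely track photocurrent. Conventional timing cutoffs could remove a third to a half of light-excited units and bias the sample towards high expression. The indirect excitation they guard against is unlikely, as noradrenergic activation appears to inhibit untransduced neighbours.

**Procedure.** Repeats, spacing and thresholds will be piloted and then frozen.

1. We will record two minutes of baseline and search with light for silent cells. Under anaesthesia at implantation, we will check for broad spikes and a burst followed by a pause after contralateral hindpaw pinch.
2. We will apply twenty 1 s blue pulses at about 20 mW, 20 s apart, waiting longer if firing has not recovered.
3. Units will be tagged when counts consistently exceed those in the preceding second (paired permutation test, p < 0.01) and evoked and spontaneous waveforms agree.
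4. Unaffected or suppressed units will be untagged where nearby responses demonstrate illumination. Only poor isolation, inconsistency or doubtful light delivery will make a unit ambiguous.
5. We will give twenty pulses each of 5, 20, 100 and 200 ms, 4 s apart, to describe latency, jitter and spike probability. These values will not alter any label.
6. Tone responses will be summarised across all tagged units. Untagged units will be treated as having unknown projections, since labelling is incomplete.

**Validation.** The loss estimate rests on few units, the inhibition evidence comes from young rat slices, and other groups report mixed results. We will therefore check a subset of slow responders by antidromic collision from the amygdala. Opsin-free mice will test for light artefacts, and unresponsive neighbours will help exclude heating and arousal. Any animal with expression outside dopamine β-hydroxylase-positive cells will be analysed under strict timing criteria.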